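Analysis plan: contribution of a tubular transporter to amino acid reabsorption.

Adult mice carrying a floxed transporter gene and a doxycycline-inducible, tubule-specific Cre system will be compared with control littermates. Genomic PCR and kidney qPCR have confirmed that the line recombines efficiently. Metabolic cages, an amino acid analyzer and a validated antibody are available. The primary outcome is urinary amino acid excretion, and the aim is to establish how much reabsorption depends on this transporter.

Schedule urine collection about five weeks after induction begins, and make its interpretation conditional on protein loss in the cortex. Tubular cells are long-lived and can keep a stable transporter for weeks after its mRNA disappears. At two weeks, most of the cortical protein may remain, so an early collection could badly understate its role.

**Pilot.** Sample both genotypes at roughly two, four and five weeks. Immunoblot cortical and medullary membrane fractions separately, since faster medullary loss can disguise persistence in the cortex, where most amino acids are reabsorbed. Co-stain sections with a proximal tubule marker such as B0AT1. Using normalized signals, calculate depletion = 1 − (knockout/control). The target is about 90% in the relevant segment.

**Main cohort.** Unless the pilot indicates otherwise, proceed as follows, with all groups induced at the same age.

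1. Give both genotypes 2 mg/mL doxycycline in 2% sucrose on days 0–10 and again on days 28–30.
2. By day 28, divide each genotype between isocaloric 18% and 40% casein diets. The high load exposes defects that spare capacity conceals on normal food.
3. Habituate mice to metabolic cages on days 32–34, offering food for 16 hours from lights-off.
4. Collect urine on days 35–36, followed by plasma and kidneys.
5. Repeat the protein measurements in these animals.

**Analysis.** Compare genotypes within each diet across the full urinary panel, because substrates of cooperating exchangers may also be lost. Report cortical depletion alongside excretion. Normal plasma concentrations will not be taken as evidence of normal reabsorption.

**Contingency.** This timing rests on limited evidence from one transporter, and neither the minimum wait nor the booster's separate contribution is known. A later cage slot will be reserved in case pilot depletion falls short.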